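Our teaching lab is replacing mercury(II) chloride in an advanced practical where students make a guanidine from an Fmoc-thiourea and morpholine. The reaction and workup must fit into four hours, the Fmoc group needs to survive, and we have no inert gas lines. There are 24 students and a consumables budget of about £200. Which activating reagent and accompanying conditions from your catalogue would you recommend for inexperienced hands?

I'd recommend EDC hydrochloride with DIPEA in dichloromethane at room temperature. It is an easily weighed solid, activates Fmoc-thioureas well, works in capped vials without inert gas, and gives a urea by-product that washes out with water.

For each student, dissolve 0.25 mmol of thiourea in 2.5 mL of dichloromethane. Add EDC hydrochloride (72 mg, 1.5 equivalents), DIPEA (65 µL, 1.5 equivalents) and morpholine (24 µL, 1.1 equivalents). Allow one to two hours, checking by TLC under UV every 30 minutes. Dilute with dichloromethane, wash with aqueous ammonium chloride, water and brine, then dry and evaporate. A short silica plug should fit in the remaining time.

The main threat to the Fmoc group is excess morpholine, so dispense both amines as one stock solution, avoid DMF and heating, and work up the same day. A new UV-active spot near the solvent front suggests dibenzofulvene from Fmoc loss. Run the practical once beforehand with your own thiourea to fix the timing and make a TLC reference. If it is slow, use 2 equivalents of EDC and less solvent.

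The class needs under 2 g of EDC hydrochloride, so a 5 g bottle covers rehearsal and repeats. That, the amines, solvent and plates should fit within £200 if you already have the thiourea, though check current prices and product codes when ordering. Keep the bottle dry and let it reach room temperature before opening. EDC is a sensitiser and toxic on skin contact, so preweighed vials are worthwhile, with all work done in fume hoods.

If EDC proves too slow, Mukaiyama's reagent (1.2 equivalents, with about 2.2 of DIPEA) is a good alternative, although its by-product usually needs chromatography. Iodine is fast and cheap, but needs fresh solutions and a thiosulfate wash, and is less forgiving of dosing errors. If you choose it, use excess N-ethylmorpholine (try 10 to 20 equivalents), which spares Fmoc, and avoid tetramethylpiperidine, a secondary amine that can form its own guanidine. The best loading for plain morpholine may differ, so check it in your rehearsal.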